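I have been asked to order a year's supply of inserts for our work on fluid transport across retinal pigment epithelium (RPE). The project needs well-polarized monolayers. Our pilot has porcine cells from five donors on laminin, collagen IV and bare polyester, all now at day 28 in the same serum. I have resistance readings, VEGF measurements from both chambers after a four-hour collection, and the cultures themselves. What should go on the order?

Before ordering, I need to rank these surfaces by where the cells put bestrophin-1 (BEST1), which belongs in the basolateral membrane. The VEGF spreadsheet would be quicker, but a four-hour basal:apical ratio can be flat or reversed in polarized cells on a coating. I could buy bare inserts for a year for no good reason.

I will fix the membranes in 4% paraformaldehyde for 30 minutes, saving a piece for ZO-1 and actin. The rest goes through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. I will cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×.

My index is (summed basolateral fluorescence/basolateral signal area) ÷ (summed apical fluorescence/apical signal area). Anything above one is correctly oriented. The order goes to the highest mean across donors, provided junctions are continuous and actin rings the cells. If the gaps are within donor variation, resistance, morphology and culture success will settle it. VEGF goes into my justification only as supporting evidence.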